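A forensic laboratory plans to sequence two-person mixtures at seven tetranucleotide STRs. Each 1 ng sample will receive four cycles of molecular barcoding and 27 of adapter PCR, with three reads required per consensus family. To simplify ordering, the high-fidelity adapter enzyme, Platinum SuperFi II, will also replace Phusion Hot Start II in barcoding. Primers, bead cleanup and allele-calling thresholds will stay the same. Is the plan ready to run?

Begin by identifying what has been assumed. A component is being replaced on the strength of a general quality rating, while limits established with its predecessor are retained. A rating for one kind of error need not predict another. Moreover, voting among copies cannot remove a mistake that they all inherit.

Fidelity ratings concern base substitutions, but mixture thresholds depend on stutter from strand slippage. Although both enzymes proofread and carry DNA-binding domains, SuperFi II barcoding gives roughly twice as much stutter, an unexplained difference that persists after consensus. Under the old thresholds, some could be reported as a minor contributor's alleles.

The plan is therefore not ready. The laboratory should retain Phusion for barcoding, where enzyme choice has more effect than in the much longer adapter reaction. A suitable starting point is 0.1 U in 10 µL, with six-minute annealing near 59 °C. If it still wants a single enzyme, it must first run known single-source DNAs, measure reads one repeat shorter and longer at every locus, and derive new consensus thresholds.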